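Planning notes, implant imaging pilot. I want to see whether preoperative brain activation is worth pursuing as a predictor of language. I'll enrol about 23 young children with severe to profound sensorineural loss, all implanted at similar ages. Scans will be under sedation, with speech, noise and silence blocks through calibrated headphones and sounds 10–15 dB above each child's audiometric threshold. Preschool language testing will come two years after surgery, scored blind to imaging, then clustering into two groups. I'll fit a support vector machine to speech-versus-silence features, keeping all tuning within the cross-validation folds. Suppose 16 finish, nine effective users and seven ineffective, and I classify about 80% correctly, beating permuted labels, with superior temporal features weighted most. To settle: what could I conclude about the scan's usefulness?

Speech fMRI was developed in awake, hearing listeners, and it relies on sound reaching a responsive cortex. Here, audibility is addressed by setting levels above each child's threshold, provided the headphones can reach them. Scanner noise should intrude less on the silent blocks than it would for hearing children. Sedation weakens responses, especially beyond auditory cortex, but does not usually abolish them. Unless its depth tracks later outcome, it should mainly obscure a predictive signal, and the supposed result suggests that enough survived.

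A more pointed concern is that the classifier merely rediscovers residual hearing, which can influence both temporal activation and later language. To yield 80% accuracy alone, thresholds would have to separate the groups by roughly 1.7 standard deviations, and by more if the scan were only a noisy proxy for them. That would be a strong relationship within a sample restricted to severe to profound loss, where audiograms usually predict implant outcomes only modestly. Matching the level above threshold also reduces simple audibility differences, while similar implantation ages limit another major influence. Residual hearing may contribute, but is unlikely to explain the whole result. Running the existing thresholds through the same folds would provide a direct comparison.

Finally, classifiers usually rely on far larger samples. Tuning within folds and beating permuted labels address overfitting, but precision remains poor. About 13 correct out of 16 corresponds to a rough 95% interval of 55–95%, against 56% from always guessing the larger group.

The reasonable conclusion is that preoperative activation carries promising information about language two years later and is worth pursuing. The superior temporal weighting is biologically plausible, although weights do not establish a mechanism. The next step is a larger independent cohort, testing a fixed model and its added value over audiometry and age, before the scan informs any individual child's care.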